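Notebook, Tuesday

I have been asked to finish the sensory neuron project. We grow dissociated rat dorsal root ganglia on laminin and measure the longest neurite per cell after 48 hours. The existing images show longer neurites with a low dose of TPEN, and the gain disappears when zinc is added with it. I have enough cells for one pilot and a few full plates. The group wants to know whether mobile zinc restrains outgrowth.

What would these images look like if copper were the brake? They could look exactly the same. Our cultures sit in air, where TPEN can pull Cu(I) from strong ligands because oxygen converts the captured ion to Cu(II), which TPEN grips far harder. That has been shown in buffer rather than in our neurons, but I cannot assume we are exempt.

Does adding zinc discriminate? I can estimate TPEN's apparent Cu(I) affinity near neutral pH:

log K′ ≈ 16.8 − log[1 + 10^(7.19 − pH) + 10^(15.6 − pZn)]

Here pZn is the negative log of free molar zinc. At pH 7 and 1 nM free zinc, I get about 10.2, roughly a millionfold weaker than without zinc. Zinc also comes off TPEN slowly. Our add-back would therefore have shut down copper capture as well.

So I need to remove copper independently. Every full plate will carry vehicle, TPEN, PSP-2 and PSP-2 preloaded with equimolar Cu(I). PSP-2 is selective for Cu(I) and reaches the cell interior, which bathocuproine disulfonate does not. Extra doses and zinc-loaded TPEN get only the wells left over.

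The pilot comes first and will measure survival at 48 hours. I won't borrow short-exposure fibroblast doses for neurons. I'll start TPEN below 1 µM and titrate both PSP-2 and its complex. If I can pool enough cells, I'll send them for ICP-MS elemental analysis to see which metals fell.

Longer neurites with PSP-2, lost on copper loading, would implicate copper. I could then neither credit the TPEN effect to zinc nor rule zinc out. If only TPEN helps and PSP-2 really has lowered copper, I'll move to zinc imaging, remembering that manganese and iron are still possible. If a loaded chelator promotes growth, I'll suspect something other than metal removal.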